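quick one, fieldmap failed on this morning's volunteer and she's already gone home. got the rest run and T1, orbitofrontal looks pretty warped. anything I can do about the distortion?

Yes, you can correct much of it using the T1. I'd run fMRIPrep with --use-syn-sdc, which estimates the distortion by nonlinearly registering the EPI to her anatomy along the phase-encoding axis. Keep the failed fieldmap out of the BIDS folder so it isn't picked up, and check that PhaseEncodingDirection and TotalReadoutTime are in the BOLD JSON.

Before you start, look through the session for any EPI with the opposite phase-encoding direction, including single-band references or a diffusion b0. With the same shim and head position, that could give you a measured field through FSL topup, which I'd prefer. If the fieldmap only failed in reconstruction or export, check the scanner today, before the raw data are overwritten.

If SyN leaves it looking warped, these are the alternatives:

- SynBOLD-DisCo synthesizes an undistorted BOLD image from the T1 and passes it to topup. It needs only what you already have, so I'd try it next.
- If the rest run was multi-echo and you saved phase images, MEDIC can estimate the field from the run itself.
- A fieldmap from another visit of hers can help, but only approximately, because the shim and head angle will differ. Don't borrow another person's.

To judge the result, overlay the T1 white matter boundary on the mean EPI before and after correction. Use sagittal slices and check the orbitofrontal surface, frontal horns and front of the corpus callosum. If the fit gets clearly worse, suspect the phase-encoding metadata or initial registration.

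Some of what you're seeing is probably dropout, which no unwarping will restore. Stretched or squashed tissue should improve, while dark holes above the sinuses will remain. Make a temporal SNR map and treat poorly covered parcels as missing.

Record that she had a different correction, and check that your group results hold without her. I'd only call her back if orbitofrontal cortex is central to the study, and then repeat both rest and fieldmap.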